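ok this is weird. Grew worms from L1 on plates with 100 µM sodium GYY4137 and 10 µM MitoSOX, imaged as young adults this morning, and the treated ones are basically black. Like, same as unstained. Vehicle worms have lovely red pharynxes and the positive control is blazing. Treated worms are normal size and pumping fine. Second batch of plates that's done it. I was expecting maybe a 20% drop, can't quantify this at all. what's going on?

My best bet is that the GYY4137 is quenching your MitoSOX. At these concentrations, sharing a plate can leave worms too little working probe, and a positive control without donor won't reveal that. The chemistry is uncertain, but you can separate the possibilities:

1. To test for dye loss in the plate, grow worms on GYY4137 without MitoSOX, wash them three times, and stain in fresh, donor-free 10 µM MitoSOX in M9 in the dark, alongside vehicle worms. Pilot one to two hours, or less if vehicle worms stain clearly, since treatment effects may fade. Clear the gut on plain seeded plates for 30 to 60 minutes, then image. To check carryover, include worms given donor only briefly before washing. If they match vehicle and treated signal returns, make this your protocol.

2. If treated worms stay dark, treatment may be reducing uptake, since MitoSOX accumulation depends on membrane potential and sulfide can inhibit respiration. Stain siblings with TMRE. If that is also dim, MitoSOX won't give a fair comparison.

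3. Real suppression of superoxide is least likely at this size. It becomes credible if TMRE is normal and your positive control oxidant lights up washed, treated worms, though internalized donor could still interfere.

For a quick check first, compare the color and fluorescence of worm-free dye plates with and without GYY4137, incubated as usual. Unoxidized dye is dim, so also compare in buffer with xanthine and xanthine oxidase to supply superoxide, subtracting matching dye-free blanks. Consistently lower signal with GYY4137 points toward interference.

To confirm any drop, or if staining stays unreliable, use a mitochondrial roGFP strain, which reports redox state rather than superoxide but needs no dye uptake.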